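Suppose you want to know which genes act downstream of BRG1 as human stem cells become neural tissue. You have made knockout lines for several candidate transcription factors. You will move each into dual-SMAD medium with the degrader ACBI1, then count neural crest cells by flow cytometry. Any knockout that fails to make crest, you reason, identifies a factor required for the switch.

Now, a knockout can only block a switch that would otherwise happen. On this schedule, even your parental line may make no extra crest, and every candidate could look essential.

The degrader needs a head start. Give 0.5 µM ACBI1 for 24 hours while the cells are still in pluripotency medium. Show that BRG1 is gone and OCT4 and NANOG remain, and only then induce, with fresh compound every day. Why isn't speed enough? Perhaps the last traces of protein act early, or perhaps the chromatin state outlasts the protein. We don't know.

Establish this in the parental line first, beside a vehicle control. Expect a minority, very roughly a tenth, to be NGFR-positive and negative for both SOX2 and PAX6. The timing has support from just one line, so ask two separate questions of yours. How late can you begin? Try days 0 through 3, always dosing to harvest. How early can you stop? Begin on day −1 and wash out on days 0 through 3. Once you have a schedule that reliably makes crest, its absence in a knockout means something.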